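What if a search discards its own answer? Geneticists investigating heat-sensitive cells often consider only small changes in essential genes. Yet heat can make a normally dispensable protein necessary, so the culprit may be a wholly lost gene that they have filtered out.

Microscopists counting inhibitory synapses often insist on a marker called gephyrin. Some real synapses show none, particularly on cell bodies, which consequently seem less connected than they are. Both searches mistake a common trait for a universal one.

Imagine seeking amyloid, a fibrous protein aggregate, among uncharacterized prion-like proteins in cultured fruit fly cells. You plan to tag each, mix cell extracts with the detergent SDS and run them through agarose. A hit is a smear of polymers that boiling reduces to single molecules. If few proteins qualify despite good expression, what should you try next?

This definition also comes from familiar specimens, and will reject anything real that departs from them. Like gephyrin, the disappearing smear may mark only part of the population, making amyloid seem scarcer than it is.

One relative of a yeast prion forms amyloid that partly survives boiling and can even need boiling to enter the gel, probably because heat fragments huge assemblies. Whether your fly proteins do so needs checking.

Retest the rejects with paired portions in 1% SDS, one unheated and one boiled for seven minutes. Include a known heat-sensitive amyloid to verify the heating. Accept a polymer smear in either lane as evidence, then seek support with the amyloid dye thioflavin T.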